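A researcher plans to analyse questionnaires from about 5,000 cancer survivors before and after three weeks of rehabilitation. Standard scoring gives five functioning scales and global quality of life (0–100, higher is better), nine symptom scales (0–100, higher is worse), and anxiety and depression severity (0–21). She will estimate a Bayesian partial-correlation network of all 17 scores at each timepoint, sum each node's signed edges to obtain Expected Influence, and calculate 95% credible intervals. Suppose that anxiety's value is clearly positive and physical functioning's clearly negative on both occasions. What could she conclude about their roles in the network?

She could conclude only that, as scored, anxiety's edges sum to a positive value and physical functioning's to a negative one. This would not show that anxiety activates the network or that physical functioning buffers it.

Expected Influence adds signed edges, so its usual interpretation requires all scales to point the same way. Here, higher means better on six and worse on eleven. The mixture would matter little if the two sets were barely connected, but physical functioning is closely tied to fatigue, pain and breathlessness. Those edges will be negative simply because people with worse symptoms function less well. If she reversed the six scales, these edges would turn positive while edges among the six kept their signs, so physical functioning would probably become positive and might rank highly. Anxiety's value would also change, as its negative edge with emotional functioning flipped. Credible intervals and agreement between timepoints offer no protection, because both rest on the same coding.

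She should rescore everything so that higher means worse, recompute Expected Influence, and interpret it as connectedness, which does not establish causation.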